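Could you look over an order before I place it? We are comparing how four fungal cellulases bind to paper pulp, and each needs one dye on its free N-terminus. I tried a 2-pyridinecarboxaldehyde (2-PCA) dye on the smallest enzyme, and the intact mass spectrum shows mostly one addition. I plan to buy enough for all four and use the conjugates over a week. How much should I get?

Buy only trial amounts, and screen several reagents on each cellulase first. Yield, site and stability depend on the protein–reagent pair, so one success cannot vouch for the others. Try two different 2-PCAs, a triazolecarbaldehyde and an oxazoline. Measure intact masses before and after dialysis, then through a week under your working conditions while still dialyzing. If double labeling persists, map the singly labeled material by tandem mass spectrometry or switch reagents. Even 2-PCAs can attach away from both the terminus and lysines, though how often is unknown. Order whichever leaves each enzyme with the most correctly placed single label.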